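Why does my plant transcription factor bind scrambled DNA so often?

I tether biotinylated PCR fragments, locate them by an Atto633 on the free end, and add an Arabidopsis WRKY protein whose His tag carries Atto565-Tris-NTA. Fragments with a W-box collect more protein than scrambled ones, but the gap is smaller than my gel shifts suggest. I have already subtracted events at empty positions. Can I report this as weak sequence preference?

First rule out your mapping dye. Atto633 has been reported to attract Atto565-Tris-NTA. Those events land exactly on DNA, so empty positions cannot correct for them, and they make both sequences look more alike. Bleaching leaves remnants attached that may still stick, so cut the dye off before adding protein.

1. Reorder the labeled primer with an NdeI site about six bases from its 5′ end. Confirm that each fragment cuts only there, leaving the binding region and its flanks tethered.
2. Load and map the two fragments sequentially in one field with fiducial beads, using little light.
3. Digest in the chamber with the lasers off, for long enough that spot loss plateaued in a pilot.
4. Wash, reimage, correct drift, and discard spots that still fluoresce.
5. Start recording, add WRKY, and score against the saved coordinates.

The evidence for this stickiness is qualitative and covers one dye pair on one surface. Test yours by comparing cut and uncut scrambled DNA, with labeled protein and with free label. If they match, you can skip digestion, and the weak preference may be real.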